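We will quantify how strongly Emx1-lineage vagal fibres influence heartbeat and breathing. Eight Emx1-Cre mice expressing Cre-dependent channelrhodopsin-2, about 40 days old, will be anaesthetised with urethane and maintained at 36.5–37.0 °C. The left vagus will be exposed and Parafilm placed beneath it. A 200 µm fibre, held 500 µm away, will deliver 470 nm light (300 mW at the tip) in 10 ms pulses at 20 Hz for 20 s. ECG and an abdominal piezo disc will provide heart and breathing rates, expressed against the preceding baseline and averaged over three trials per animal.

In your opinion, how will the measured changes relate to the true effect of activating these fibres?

The light dose sets the scale of the problem. After 500 µm, the beam is roughly 0.5 mm wide, so 300 mW gives about 1,500 mW/mm². Channelrhodopsin-2 needs roughly 1–10 mW/mm². Even allowing for scattering in a nerve a few tenths of a millimetre thick, excitation is saturated, while heating keeps rising with power.

At a 20% duty cycle, mean power is 60 mW, or 1.2 J per train. If only 2–5% is absorbed, the nerve receives roughly 1–3 mW, and blood would raise this. A millimetre of nerve weighs about 0.1 mg and needs only 0.4 mJ to warm by one degree. Heat spreads locally in about a second, so it accumulates between pulses. With air above and Parafilm below, cooling is poor, and a rise of roughly 5–20 °C is plausible. Body temperature control cannot prevent this.

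By comparison, about 6 °C above body temperature reaches the range that activates heat-sensitive vagal afferents, and further warming can block conduction or injure axons. These effects ignore Emx1 lineage and act on a nerve that strongly controls both readouts. Baseline normalisation and averaging retain them.

The measured changes therefore cannot be taken as the effect of Emx1-lineage fibres alone. Most likely they will overstate it, with thermal recruitment adding to cardiac slowing and altered breathing, although block or damage could shrink later responses. The size of that contribution requires identical illumination of opsin-negative littermates, ideally with nerve temperature measured. The experiment should use the lowest power giving a plateau response, probably a few to 20 mW, at which those controls show no change.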